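A leaf that stays firm after injection with a wall-digesting enzyme seems to prove the enzyme useless. Yet these enzymes, the pectate lyases, differ enormously in the acidity they prefer. One that does little for days in neutral solution can soften tissue within hours in acid.

Blood testing offers a similar trap. Adding calcium to citrate-treated blood boosts platelet clumping in response to the peptide TRAP, provided the sample has rested. In very fresh blood, for reasons nobody has established, plain saline seems better. Either way, an unexamined background condition helps pick the winner.

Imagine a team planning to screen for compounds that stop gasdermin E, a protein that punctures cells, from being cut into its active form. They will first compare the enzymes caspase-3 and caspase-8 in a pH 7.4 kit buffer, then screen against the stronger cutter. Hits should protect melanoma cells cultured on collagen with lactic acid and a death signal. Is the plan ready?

Here the background condition is the kit's pH, and caspase-8 resembles the overlooked leaf enzyme. It would be dropped, leaving inhibitors that might miss the route these cells use. As with blood, the useful comparison is under the conditions of actual use, whatever each enzyme's ideal.

Caspase-8 cuts gasdermin E weakly in ordinary buffer but distinctly better at pH 6.5, at the same position as caspase-3, Asp270. In acidified cells it appears to bypass caspase-3, although evidence is limited and the mechanism unknown. The team should first compare both enzymes at pH 7.4, 7.0 and 6.5, measure acidity inside the treated cells, and deplete each enzyme in turn. They can then screen the responsible one at the measured pH.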